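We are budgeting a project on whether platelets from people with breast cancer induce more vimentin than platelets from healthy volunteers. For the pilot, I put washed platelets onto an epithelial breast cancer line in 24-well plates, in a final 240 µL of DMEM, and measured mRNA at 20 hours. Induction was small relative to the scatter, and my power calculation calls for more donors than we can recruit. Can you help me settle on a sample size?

Hold off on recruitment numbers, because the pilot may understate the signal you can obtain. Washed platelets probably activate too soon in DMEM's roughly 1.8 mM calcium, and a calculation based on that muted response could mislead you.

Use healthy-donor platelets to optimize chelation first. Refresh the medium, add EGTA to 0, 1, 1.5, 2, 2.5 or 3.5 mM, and immediately add platelets to 2 × 10⁷/mL. In your wells, 4.8 µL of 100 mM stock gives 2 mM. Run buffer and TGF-β (20 ng/mL) alongside every dose, then rinse and harvest at 20 hours.

Select the strongest platelet response for which both controls and cell attachment remain normal. It may lie near 2 mM, with a steep loss beyond 3 mM, but that guidance is tentative, so confirm it with several donors.

Then fix the dose and medium, repeat the pilot with both groups, and calculate sample size from the new variance and the smallest difference worth detecting. Your conclusions will apply to reduced calcium, which could mask differences in calcium-dependent aggregation.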